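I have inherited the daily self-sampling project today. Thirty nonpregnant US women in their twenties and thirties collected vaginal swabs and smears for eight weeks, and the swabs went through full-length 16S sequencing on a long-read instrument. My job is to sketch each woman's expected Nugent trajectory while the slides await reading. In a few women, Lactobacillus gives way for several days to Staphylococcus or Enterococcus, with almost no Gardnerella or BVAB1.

My instinct is to draw a rise to 4–6 on those days, since absent lactobacilli earn four points. But communities dominated by either coccus most often score 0–3. Longer reads still give me proportions, and a tiny Lactobacillus share could leave a few rods per field. That explanation is untested, so I should anchor my predictions in how each subtype actually scores.

I will match my taxon names to VALENCIA's and compare every day's profile p with each fixed centroid q, using θ = Σpq / (Σp² + Σq² − Σpq). I will take the best match and inspect near ties, especially on transition days. Days assigned to IV-C2 (Enterococcus) or IV-C4 (Staphylococcus) get "probably 0–3, possibly higher." A woman's predicted category may therefore stay flat through a complete community turnover.

The evidence for these subtypes is slim, so I will compare them with blinded readings when those arrive. I must count women as well as days, because one long episode could dominate my table. Where predictions miss, I will request separate rod and coccus counts.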